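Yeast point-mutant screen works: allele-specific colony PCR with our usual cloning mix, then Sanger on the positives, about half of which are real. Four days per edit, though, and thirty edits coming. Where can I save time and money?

Your best saving is probably to swap the cloning mix for plain hot-start Taq in the screen. Assuming it's a proofreading mix, it can remove the allele-specific primer's 3' mismatch and amplify wild type, which would explain why half your positives are false. This doesn't happen with every primer and mix, so run your current mix alongside in step 1.

1. Validate Taq on a confirmed mutant and the parent, using an annealing gradient. If the parent still amplifies, add a deliberate mismatch two or three bases from the 3' end. To keep your current mix, try two 3' phosphorothioate bonds instead.
2. Screen about eight well-separated colonies per edit, with a parental control. Heat a speck of cells in 20 µl of 20 mM NaOH at 95°C for ten minutes, spin, and use 1 µl per 15 to 20 µl reaction. Aim for 200 to 400 bp.
3. Run the flanking PCR from the same lysate that day. Sequence one positive and keep a backup. Don't sequence the allele-specific product to confirm the edit, since its primer supplies the mutation.
4. Order all primers together and process staggered batches of ten or so edits, using plate-rate sequencing. Colony growth still takes two to three days, so overlapping batches saves the most time.

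Where most colonies are already correctly edited, skip the screen and sequence two or three directly.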